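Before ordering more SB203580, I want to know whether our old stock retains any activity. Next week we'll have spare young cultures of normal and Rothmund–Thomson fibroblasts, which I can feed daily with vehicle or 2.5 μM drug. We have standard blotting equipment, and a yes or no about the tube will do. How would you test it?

A mixed set of strains makes me pause over any downstream marker, because other enzymes may keep it phosphorylated in one background and not another. The usual marker, phospho-HSP27 (Ser82), can persist in Rothmund–Thomson fibroblasts despite p38 blockade, for reasons unknown. Demonstrating inhibition in those cells therefore calls for loss of the upper band on a total MK2 blot.

That can only mislead you if your conclusion rests on the patient lanes, though. Your question concerns the tube, and the normal cells can answer it. A stock that works on them has activity, whatever the patient band does.

So use the ordinary phospho-HSP27 blot. Harvest the normal vehicle and drug cultures while they are cycling, run them side by side, and probe for phosphorylated and total HSP27. A clear drop in the phosphorylated signal relative to total gives you your yes.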